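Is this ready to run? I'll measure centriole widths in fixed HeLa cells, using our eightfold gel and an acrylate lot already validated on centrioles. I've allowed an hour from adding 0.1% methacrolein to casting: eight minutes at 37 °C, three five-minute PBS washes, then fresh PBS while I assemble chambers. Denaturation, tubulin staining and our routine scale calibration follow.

Acrylate quality is what most people would query, but your lot is validated.

The hour caught my eye, because a helpful reaction can become harmful when left running. Methacrolein anchoring does best at 7–10 minutes. Longer contact restricts centriole expansion, probably by overfixation, taking about 15% off the width at 20 minutes and a third at three hours. An hour's exposure would make your centrioles seem too thin.

That requires the cells to stay in the reagent, though. Yours leave it after eight minutes and spend the remainder in buffer, so their anchoring falls within the optimum. Go ahead as written, with eight minutes at 37 °C, the three washes and your usual calibration.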